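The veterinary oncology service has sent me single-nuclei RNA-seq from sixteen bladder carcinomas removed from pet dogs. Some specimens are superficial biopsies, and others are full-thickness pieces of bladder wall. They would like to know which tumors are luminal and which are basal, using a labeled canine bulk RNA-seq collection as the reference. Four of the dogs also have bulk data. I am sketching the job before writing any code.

A cell type's share of recovered nuclei need not equal its share of a tissue's RNA. Recovery and RNA content vary by cell type, and no two pieces have the same composition. Adding up everything would therefore not reliably give me the bulk sample back. In the deep specimens, muscle and fibroblasts could steer the call toward whichever reference tumors contain the most bladder wall.

So my main profile for each dog will be the summed raw counts of carcinoma nuclei only. I will find them with epithelial markers plus inferred copy number, since markers alone could let normal urothelium through. I will then quantile-normalize to the canine reference, correct for platform, and project using its variable genes and centering.

I will also run an all-nuclei version and note each neoplastic fraction. Disagreements go to the carcinoma-only call, though sparse samples must keep their label under resampling.

Results from other groups are mixed, and I cannot assume this carries over to dogs. I will check that stromal genes do not dominate the subtype definitions and see which version better matches the four bulk partners.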